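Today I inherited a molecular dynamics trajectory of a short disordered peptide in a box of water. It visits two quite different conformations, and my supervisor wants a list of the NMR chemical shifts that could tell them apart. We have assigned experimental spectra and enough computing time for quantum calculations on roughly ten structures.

My biggest decision is what to do with the water. Keeping the first shell sounds realistic, but each snapshot freezes an arrangement that the spectrometer would average out. With five snapshots per state, the resulting scatter can erase most of the distinction. I will use continuum alone. Amide proton shifts will come out low, but a shared offset disappears on subtraction, while scatter stays.

First I will pick a representative frame for each state and its four nearest matches, within about 2 Å RMSD. I will relax each peptide with PM7 inside a frozen first water shell to hold its shape, then remove all the waters.

Next come UCBShift-X, SPARTA+ and PPM. They cover fewer nuclei than DFT, but cost little and may discriminate better.

Then I will calculate GIAO shieldings at ωB97X-D3/cc-pVDZ in COSMO, with ε = 78.4. Trying other functionals is unlikely to improve separation. If the peptide is too large, each residue gets a capped fragment containing all residues within 4 Å. Shifts follow from δ = σ(reference) − σ + δ(reference).

Since atom type will not tell me where to look, I will score every nucleus as S = |mean_A − mean_B| / √[(s_A² + s_B²)/2], with s the standard deviation within a state. Passing requires S above 3.29, and I expect most to fail. Reading numerator and denominator separately will show me why. I will favor nuclei that several methods flag, and be wary of amides that trade water for an internal hydrogen bond, because their error may not cancel. Our spectra average the whole ensemble, so they serve only to reveal offsets.

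The evidence for this approach is narrow, other labs' findings vary, and cleaner separation does not prove accuracy. I will repeat several residues with their waters and compare the scatter myself.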